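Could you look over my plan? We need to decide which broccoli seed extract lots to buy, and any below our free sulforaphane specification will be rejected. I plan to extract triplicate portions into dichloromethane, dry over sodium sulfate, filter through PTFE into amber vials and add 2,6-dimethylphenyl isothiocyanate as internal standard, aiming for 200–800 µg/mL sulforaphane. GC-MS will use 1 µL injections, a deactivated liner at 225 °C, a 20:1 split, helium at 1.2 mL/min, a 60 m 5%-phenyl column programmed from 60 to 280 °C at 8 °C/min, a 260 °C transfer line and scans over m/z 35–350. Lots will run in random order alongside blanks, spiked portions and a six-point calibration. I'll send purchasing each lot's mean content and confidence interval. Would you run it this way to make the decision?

Let's follow the sulforaphane from the powder to the detector. Dichloromethane dissolves it well, and sodium sulfate, PTFE and amber glass should cause little loss. We have no hydrolysis step to convert glucoraphanin, but the specification concerns free sulforaphane, so that is appropriate. Adding the internal standard after filtration leaves extraction losses uncorrected, although portions spiked beforehand should reveal large handling losses. The split puts roughly 10 to 40 ng on the column, which is a comfortable load.

Heat is the harder problem. Sulforaphane is an alkyl sulfoxide with hydrogens on the beta carbon, so it can eliminate methanesulfenic acid to give 3-butenyl isothiocyanate. An inlet at 225 °C can drive that reaction, and a deactivated liner cannot prevent it, because it needs no active surface. Split injection shortens the exposure, but the surviving molecules then spend many minutes in a long, increasingly hot column.

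Would calibration cancel the loss? It would if standards and samples decomposed by the same fraction. However, seed oils and accumulating liner residue can change vaporisation and residence time, so that fraction may vary between clean standards and individual lots. Our aromatic internal standard has no sulfoxide and will not track the reaction. Spikes might expose a mismatch without reliably correcting it. Nor can we simply add the breakdown peak back, since broccoli seed can supply the same compound from gluconapin.

We could therefore send purchasing a narrow confidence interval around a biased mean. Greater breakdown in samples would reject good lots, while greater breakdown in standards would pass poor ones.

I am confident that thermal breakdown is a real risk to this decision, though its size on your instrument is uncertain. We should make one change and quantify by reversed-phase HPLC with UV or mass detection, exchanging the extract into a compatible solvent without heating. With the blanks, spikes and six-point calibration carried over to that method, we can reasonably judge each lot against the specification.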